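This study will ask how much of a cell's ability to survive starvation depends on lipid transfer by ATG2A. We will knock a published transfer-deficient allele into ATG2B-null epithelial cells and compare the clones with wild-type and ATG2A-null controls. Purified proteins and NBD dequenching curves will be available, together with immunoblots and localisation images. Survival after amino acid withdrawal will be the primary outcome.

Before editing any cells, we will compare the purified mutant's membrane tethering with that of wild type. Laboratory experience leads us to expect an in vitro tethering defect in such mutants, though its occurrence in cells is unsettled. An allele that loses both functions could not assign a survival difference to transfer, and our planned blots, images and dequenching curves would not resolve this.

We will record absorbance at 405 nm and NBD dequenching from the same wells at 125, 250 and 500 nM protein. Controls will omit protein or, to detect aggregation, liposomes. If both activities are low, we will verify protein quality and test whether 100 nM WIPI4 or His-tagged LC3B changes either readout for either protein.

Interpretation is fixed in advance. An allele with normal transfer will not be labelled transfer-deficient under these conditions. With low or unavailable tethering values, we will report that defective tethering cannot be excluded. With intact tethering, lost transfer, and normal expression and localisation, we will treat reduced survival as evidence for a transfer requirement.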